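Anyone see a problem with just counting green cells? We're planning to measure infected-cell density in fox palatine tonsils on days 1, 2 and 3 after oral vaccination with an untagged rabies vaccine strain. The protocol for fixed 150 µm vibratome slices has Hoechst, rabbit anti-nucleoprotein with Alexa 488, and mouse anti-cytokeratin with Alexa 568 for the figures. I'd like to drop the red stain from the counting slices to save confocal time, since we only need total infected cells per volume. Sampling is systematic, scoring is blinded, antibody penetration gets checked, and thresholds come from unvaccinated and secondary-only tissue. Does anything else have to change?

Cytokeratin tells you whether an infected cell is epithelial, and a total per volume doesn't need that. Hoechst gives you nuclei to count, systematic sampling and blinding cover selection bias, and you are already checking the main weakness of a 150 µm slice, which is antibody penetration. The red antibody itself looks dispensable.

What gives me pause is treating green as infected. Rabies immunofluorescence owes its reliability to brain, where antigen is usually abundant and inclusions stand out clearly. In a tonsil shortly after oral vaccination, you may have only a few infected cells among macrophages, granulocytes and crypt debris, all of which can fluoresce in the Alexa 488 range. With rare positives, even a few bright impostors per stack could make up much of the count.

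Your unvaccinated and secondary-only tissues deal with ordinary background and nonspecific binding. But an intensity threshold can't separate two populations whose brightness overlaps, and raising it to exclude pigmented cells would sacrifice weak early infection. Vaccination may also recruit autofluorescent cells over days 1 to 3, so unvaccinated tissue could underestimate the background in a way that resembles spreading infection. That is only a risk, but green and Hoechst images alone would give you little means of resolving it afterwards.

Colour helps make the distinction. Autofluorescence is usually broad and appears in both green and red, whereas Alexa 488 emits comparatively little red. If dropping the stain also means switching off that detector, you lose this information. Leaving the channel unstained actually makes it more useful, because there is no cytokeratin signal to obscure the comparison.

Go ahead and omit cytokeratin from the counting slices, but keep recording the empty red channel. Collect it simultaneously under the 488 nm excitation, so it needs no additional scan. Use your existing control tissue to define the red-to-green ratio of autofluorescent cells before scoring, then count only cells with cytoplasmic signal that passes your threshold and is clearly greener than that. The rest of the protocol can stay as written.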